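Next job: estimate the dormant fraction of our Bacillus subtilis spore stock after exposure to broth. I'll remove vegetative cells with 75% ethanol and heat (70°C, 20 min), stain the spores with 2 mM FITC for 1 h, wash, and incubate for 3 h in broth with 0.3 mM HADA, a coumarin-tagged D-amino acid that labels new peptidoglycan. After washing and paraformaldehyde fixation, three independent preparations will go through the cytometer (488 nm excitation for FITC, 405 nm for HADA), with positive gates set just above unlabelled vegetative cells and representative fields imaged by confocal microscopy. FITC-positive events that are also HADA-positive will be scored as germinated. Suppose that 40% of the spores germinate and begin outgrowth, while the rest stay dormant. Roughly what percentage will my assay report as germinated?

HADA is read as blue emission under violet excitation, and the cytometer cannot distinguish it from native fluorescence in that channel. B. subtilis spores have a heavily cross-linked protein coat that autofluoresces under UV and violet light, considerably more than vegetative cells do. A gate set just above unlabelled vegetative cells is therefore too low for spores. Dormant spores will be FITC-positive from staining, and many will cross the HADA threshold without making any peptidoglycan. Washing will not remove this signal, and all three preparations will share the error.

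I should expect a figure well above 40%, possibly approaching 100%, with the exact value depending on the filters and gate. The dormant fraction will be badly underestimated.

I will instead set the threshold on FITC-stained dormant spores, fixed identically but never given HADA, and check that outgrowing spores separate from them. If they overlap, a far-red D-amino acid such as a Cy5 conjugate will avoid most of the background. Counting phase-bright and phase-dark spores before division will give an independent check.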